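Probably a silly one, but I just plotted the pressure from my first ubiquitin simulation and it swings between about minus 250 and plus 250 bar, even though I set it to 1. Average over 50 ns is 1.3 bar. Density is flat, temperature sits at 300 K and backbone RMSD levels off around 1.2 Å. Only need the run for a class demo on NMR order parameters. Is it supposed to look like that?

Yes, it is supposed to look like that. Swings of a few hundred bar are normal for a box of this size, because water is nearly incompressible and tiny changes in atomic positions produce large changes in instantaneous pressure. The barostat only controls the average, and 1.3 bar is effectively on target. Your density, temperature and RMSD all describe a healthy run.

You can go straight on to the order parameters:

1. Discard the first 5 ns or so, or however long the RMSD took to level off.
2. Make the protein whole across the periodic boundaries, then align every frame on the backbone of residues 2 to 70. This removes overall tumbling, which would otherwise drag the values down.
3. Calculate the second-order Legendre autocorrelation function of each backbone NH vector and take its plateau as S². Skip the first residue and the three prolines.
4. Plot S² against residue number. Expect about 0.8 to 0.9 in the helix and strands, a dip in the loop around residues 8 to 11, and a steep fall in the last four residues.

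Some loop and tail values may not fully converge in 50 ns, which is fine for a demo. Showing one helix correlation function beside one from the tail makes the meaning of S² easy for a class to see.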